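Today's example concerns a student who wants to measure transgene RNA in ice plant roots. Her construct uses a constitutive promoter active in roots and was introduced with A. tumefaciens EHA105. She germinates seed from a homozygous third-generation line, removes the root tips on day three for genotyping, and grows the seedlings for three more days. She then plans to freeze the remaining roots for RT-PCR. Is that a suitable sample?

You would worry about roots if these seedlings had just been co-cultivated with EHA105. In that setting, transient expression shows up mainly in cotyledons, even when the root is the organ that was cut. But her seedlings inherited the construct. Every root cell already carries it, so nothing depends on which tissues the bacteria can transform. Her promoter works in roots, and roots are what she wants to know about. She should harvest them as planned, extract RNA, treat it with DNase, and run her usual reference and no-RT controls.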